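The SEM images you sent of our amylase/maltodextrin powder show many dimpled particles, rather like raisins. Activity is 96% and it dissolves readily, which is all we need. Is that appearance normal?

Yes, that is entirely normal for a spray-dried maltodextrin powder, especially one containing protein. With 96% activity and good dissolution, there is nothing to fix.

The dimples form because each droplet dries from the outside in. A flexible skin develops while the centre is still wet, then buckles as the remaining water leaves, much as a grape becomes a raisin. Protein collecting at the surface encourages this, as do moderate drying temperatures and dilute feeds. It is also common to see smooth and wrinkled particles together, since droplets differ in size and drying history.

Keep the formulation and settings as they are, and store the powder tightly sealed, ideally with desiccant, because maltodextrin takes up moisture. Save the images with the batch record as a reference for good material. If a later batch cakes or dissolves slowly, compare it with these and look for fused particles or bridges between them, which usually point to incomplete drying or damp storage.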